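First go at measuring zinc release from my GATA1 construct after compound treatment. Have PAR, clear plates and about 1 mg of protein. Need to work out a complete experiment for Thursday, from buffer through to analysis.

I'll desalt into Chelex-treated 50 mM HEPES, 150 mM NaCl, pH 7.4, removing free zinc, DTT and EDTA. Triplicate 100 µl wells get 5 µM protein, 100 µM fresh PAR and, last, 10, 30 or 100 µM compound (1% DMSO). I'll read 500 nm every minute for an hour at 25 °C.

Alongside go 0 to 15 µM zinc standards, protein with DMSO, compound without protein, and compound with zinc to catch chelation. Protein with 1 mM MMTS defines total release, about 10 µM for two fingers (roughly 0.2 absorbance). I'll repeat the top dose and DMSO control with 0.5 mM TCEP, where protection suggests oxidation without proving it.

After subtracting blanks, I'll scale between DMSO (0%) and MMTS (100%), then fit exponentials for rates.

On Wednesday I'll test the controls. High background means desalting again, while low release suggests oxidised or underloaded protein, needing reduction, zinc reloading and desalting. I'll check any thiol or thione stock by LC-MS, since disulfides formed in DMSO can themselves eject zinc.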